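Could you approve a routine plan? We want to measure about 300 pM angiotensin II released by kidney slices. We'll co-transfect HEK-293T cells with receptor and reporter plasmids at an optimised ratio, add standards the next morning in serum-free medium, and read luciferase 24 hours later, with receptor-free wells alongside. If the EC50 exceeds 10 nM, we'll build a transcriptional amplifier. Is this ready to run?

Most people would ask about signal from endogenous pathways, but your receptor-free wells will reveal that. My concern is that a design decision rests on cells that have each taken up a different amount of DNA. Such cells probably differ in receptor level, background and inducibility, so their summed curve can misrepresent the circuit. For your sensor, transient co-transfection can put the EC50 over a hundredfold too high, and you could build an amplifier you never needed. An optimised ratio shifts average expression but leaves the spread.

Change the plan so that the decision is made with an integrated receptor. Put it in a selectable Sleeping Beauty transposon, deliver it with transposase, and select for about ten days, confirming that untransfected cells die. Transfect the reporter into that pool and test vehicle and 1 pM to 10 µM ligand in triplicate. Fit the EC50, and build the amplifier only if stable cells fail to give graded responses around 300 pM, above the vehicle mean plus three standard deviations.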